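An assay underestimates an event whenever its signal depends on something else happening too. Small RNA sequencing detects plant viruses through fragments made by the host's defences. A pool of mostly infected plants can therefore appear clean, possibly because those defences are subdued, although a direct test for viral RNA is positive.

Similarly, a transistor coated with cortisol-binding DNA responds only when binding changes the DNA's shape. At some temperatures binding continues without a signal, probably because the DNA is already in its bound shape. In both cases, sensitivity under one condition says little about another.

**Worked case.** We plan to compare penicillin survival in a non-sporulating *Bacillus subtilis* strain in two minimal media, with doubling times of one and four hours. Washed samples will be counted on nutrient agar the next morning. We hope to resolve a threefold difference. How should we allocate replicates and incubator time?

These counts require recovery in unfamiliar surroundings as well as survival, and losses at such a step need not be equal between groups. Recovery on agar corresponds to the plant's defences or the DNA's movement. In ampicillin-treated *E. coli*, plating can undercount fast cultures about fiftyfold while sparing slow ones, probably through the death of wall-damaged cells. For *Bacillus* this is only a suspicion, but replication could merely make an inflated benefit of slow growth more precise.

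Budget first for most probable number counts in each culture's own drug-free medium, before and after treatment, with parallel plates to validate each condition. With tenfold dilutions and n wells per dilution, the standard error of the log₁₀ count is about 0.58/√n. Three wells leave roughly fivefold uncertainty either way and twelve about twofold, so use twelve and several independent cultures. Allow for lag plus 28 doublings, about five days for the slower medium, and limit evaporation.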